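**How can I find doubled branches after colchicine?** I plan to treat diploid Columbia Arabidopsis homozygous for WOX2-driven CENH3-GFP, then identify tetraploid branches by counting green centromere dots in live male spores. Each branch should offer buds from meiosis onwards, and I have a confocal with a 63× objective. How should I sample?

**Best answer.** You'll be identifying a label by colour alone, in material that is still developing. Anything native that glows in that colour gets credited to the label, and its contribution can change as you work. In silk and tissue-matrix gels, for instance, the matrix's own fluorescence drops once crosslinking reagents are added, possibly through oxidation, so crosslinking reads low.

Your native source is a green autofluorescent dot that meiocytes, tetrads and young microspores can carry without any transgene. It mimics a centromere until it vanishes at the mid-uninucleate stage. WOX2 labelling starts later still, so young spores from doubled and undoubled branches could both score one.

Count late uninucleate microspores, which are enlarged and vacuolate, with visible reporter and one decondensed nucleus. Labs differ on the stray dot, so first image reporter and nontransgenic bud series at identical settings to confirm that window. Then take whole-nucleus stacks, skipping dividing cells. Doubled branches should peak at ten dots, and the others at five.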